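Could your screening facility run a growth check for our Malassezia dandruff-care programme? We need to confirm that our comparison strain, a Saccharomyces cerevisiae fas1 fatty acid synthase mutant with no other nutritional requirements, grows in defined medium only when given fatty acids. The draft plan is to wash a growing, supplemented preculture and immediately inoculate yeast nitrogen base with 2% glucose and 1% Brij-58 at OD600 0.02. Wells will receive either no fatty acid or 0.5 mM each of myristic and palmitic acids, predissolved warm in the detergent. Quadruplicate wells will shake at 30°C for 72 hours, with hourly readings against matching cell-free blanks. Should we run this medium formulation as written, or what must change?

The test depends on the unsupplemented wells containing no usable fatty acid, so the detergent comes first. A Tween would compromise that condition, because its fatty acid esters can be hydrolysed and feed the mutant. Brij-58 instead carries its cetyl chain through an ether linkage and is not expected to provide meaningful rescue. Yeast tolerates it at 1%, and it is present in both conditions.

The supplemented wells must then support growth. Loss of Fas1 removes cytosolic fatty acid synthesis but leaves uptake, activation, elongation and desaturation intact. Myristate and palmitate can therefore supply the longer and unsaturated chains, with shaking providing oxygen for desaturation, so oleate is unnecessary. Standard yeast nitrogen base supplies ammonium, vitamins and minerals, and this strain needs no amino acid or base supplements. The more demanding lipid requirements of Malassezia do not apply to it.

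Carryover could blur the negative result, since washing leaves internal lipid stores. From OD600 0.02, however, even two residual doublings reach only 0.08, far below a rescued culture. Hourly readings over 72 hours will distinguish a brief rise and plateau from sustained growth, so a starvation step would add nothing useful and could cost viability.

Finally, precipitated fatty acid could mimic growth. At about 9 mM, the detergent is in roughly ninefold molar excess over the combined fatty acids, which should keep them dispersed after warm dissolution. Matching cell-free blanks would reveal any developing haze, and four replicates are ample for so large an expected difference.

Run the formulation and protocol as written. Sustained growth with myristic and palmitic acids, and at most a small early rise without them, is very likely and will confirm the fatty acid requirement.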